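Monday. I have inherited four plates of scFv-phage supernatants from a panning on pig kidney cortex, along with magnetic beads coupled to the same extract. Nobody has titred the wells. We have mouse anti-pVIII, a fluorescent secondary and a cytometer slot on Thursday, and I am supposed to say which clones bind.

My instinct is to wash before staining, but nonspecifically stuck phage would then stain well, making heavy producers resemble binders. So I'll add anti-pVIII, at 1 µg/mL, straight into the bead/phage mixture, shake for an hour, and only then wash and add secondary. That can keep background lower and less dependent on titre. Free phage probably soak up spare antibody while leaving enough to reveal binders. That explanation is untested, so first I'll try both orders on scFv-free phage at 10^8 to 10^10/mL, plus a known binder, and keep whichever gives flatter background.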